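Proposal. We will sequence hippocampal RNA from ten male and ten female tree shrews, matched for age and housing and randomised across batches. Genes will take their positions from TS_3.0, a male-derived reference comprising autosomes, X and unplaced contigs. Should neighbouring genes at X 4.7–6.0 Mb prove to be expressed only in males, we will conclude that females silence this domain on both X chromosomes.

Review. Confounding of sex with handling would be my normal objection, but matching and randomisation answer it. My concern is that absent RNA is read as repression without evidence that the template is present. When a reference omits one of its donor's chromosomes, that chromosome's genes can be lodged under other names, and so be attributed to individuals who never inherited them.

The proposed domain lies within a stretch, about 4.54–6.14 Mb, where DNA coverage is confined to males. These are very probably Y genes, and the authors would be seeking a silencing mechanism for DNA that females lack.

The proposal should acknowledge that this reference can hold megabases of Y within X or an autosome. Please add DNA reads from about three animals per sex, normalised to autosomal depth and compared locally, with uncovered sites retained. Regions where females fall below roughly 30% of male depth should be tested by male-specific PCR and, if confirmed, excluded from the X analysis. As some Y misses this cutoff, any gene described as silenced must first be shown to exist in females.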